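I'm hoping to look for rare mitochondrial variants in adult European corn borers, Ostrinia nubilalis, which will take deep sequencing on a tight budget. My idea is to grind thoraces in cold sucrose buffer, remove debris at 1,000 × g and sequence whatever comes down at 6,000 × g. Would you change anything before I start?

What comes down at 6,000 × g from this moth's cleared thorax homogenate is rich in nuclear DNA, and it would eat up your read budget. Save the liquid above it and centrifuge that at 13,000 × g for 10 minutes at 4 °C. The resulting pellet has a mitochondrial-to-nuclear ratio hundreds of times that of the one you meant to use. About one read in four should be mitochondrial, compared with fewer than one in a hundred from total DNA. Extract the 13,000 × g pellet for your variant search.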